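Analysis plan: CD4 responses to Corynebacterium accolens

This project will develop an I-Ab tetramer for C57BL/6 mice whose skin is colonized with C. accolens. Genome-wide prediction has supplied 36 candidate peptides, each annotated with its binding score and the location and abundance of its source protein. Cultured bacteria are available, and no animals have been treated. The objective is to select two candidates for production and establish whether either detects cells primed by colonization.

We will immunize with candidate peptides and judge them by recall with whole killed C. accolens, alongside peptide recall. This expands rare cells before testing natural processing. Bacterial immunization followed by peptide recall risks rejecting useful epitopes, probably because few cells respond to any single one.

**Prioritization.** Abundant surface or secreted proteins will take precedence. Cleaved signal peptides and candidates with a strong alternative binding register will rank last.

**Priming.** Four groups will each receive nine peptides subcutaneously, at 100 µg apiece, with 25 µg LPS in incomplete Freund's adjuvant. A fifth will receive adjuvant only.

**Measurement.** CD4 cells will be purified from draining nodes and spleen on day 12. Each ELISpot well will contain 500,000, plus 300,000 irradiated naive splenocytes. Separate conditions will be killed bacteria, subpools of three peptides (25 µg/mL each), no antigen, irrelevant peptide and ConA. We will titrate bacteria around 10⁸ for the clearest separation of immunized from control mice. Plates will be developed at about 46 hours for IFN-γ, since IL-17A alone can overlook useful epitopes.

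**Decision rule.** After subtraction of no-antigen counts, bacterial and peptide responses must each exceed their adjuvant-only counterparts. Peptide response size will not determine rank. A candidate that fails bacterial recall lacks evidence of natural presentation, however immunogenic it is.

**Resolution.** Promising subpools will be used to immunize new mice, followed by individual peptides, because bacterial recall cannot identify the active member of a mixture.

**Validation.** Two passing candidates will become tetramers. Following skin colonization, we will magnetically enrich binders from draining nodes. Acceptance requires more CD44-high CD4 binders than in sham-treated mice and minimal CD8 staining.

**Limitations.** Most candidates are expected to fail. Evidence for this design is confined to one species in one mouse strain, and its sensitivity advantage is unquantified. Passing shows presentation from cultured bacteria, while only validation demonstrates priming during colonization.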